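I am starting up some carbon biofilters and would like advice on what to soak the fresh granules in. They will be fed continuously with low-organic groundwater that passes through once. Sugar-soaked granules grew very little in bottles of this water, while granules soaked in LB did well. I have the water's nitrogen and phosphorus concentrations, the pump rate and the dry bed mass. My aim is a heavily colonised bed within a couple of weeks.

Start by adding up what the pump will deliver. For nitrogen and phosphorus separately, multiply concentration by flow and by eight days, then divide by dry bed mass. Compare the answers with 1.2 mg nitrogen and 0.26 mg phosphorus per gram, which are generous allowances for 10 mg of substrate carbon.

Your bottles cannot settle the choice, because their small stock of minerals was never renewed. That handicaps sugar, which contains neither element. A filter can accumulate enough from the same dilute water, and strongly adsorbed sucrose then tends to outgrow LB severalfold.

If your totals are adequate, offer 24 mg sucrose per dry gram in 50 mL of sterile water, shake for 24 hours, rinse briefly and start the feed. If either total is far too low, pump faster or try both soaks in miniature flowing beds.

Take the granules at about day eight, since the gain is temporary. Support for this comes from only one water source, so include an unloaded bed and compare cells per dry gram after identical sonication.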